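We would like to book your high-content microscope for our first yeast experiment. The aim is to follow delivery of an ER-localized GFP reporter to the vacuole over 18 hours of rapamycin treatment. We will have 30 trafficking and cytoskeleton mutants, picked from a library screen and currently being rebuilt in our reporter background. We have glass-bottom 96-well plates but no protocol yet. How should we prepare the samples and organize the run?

I'd book a short pilot with wild type and controls first, then three full runs on separate days. For those, treat the cells in a shaker and image fresh aliquots at 0, 4, 8 and 18 hours, because cells left on glass overnight crowd, bleach and get poor aeration.

- Before the full runs, check the rebuilt strains' viability at 4 and 18 hours of rapamycin. Severe actin-patch mutants such as end3Δ are likely to die overnight even if the library copy coped, since library strains can carry suppressors.
- Grow cultures at 30°C in low-fluorescence synthetic complete medium to an OD600 of about 0.5, starting slow mutants earlier. Use 25°C throughout if any are temperature sensitive, and add extra adenine for ade2 strains to limit vacuolar autofluorescence.
- Add rapamycin to 200 ng/ml, with matched DMSO controls. Dilute the DMSO cultures as needed so they don't starve and induce autophagy themselves.
- Include wild type, atg1Δ, untagged cells and, for ER-phagy, atg39Δ atg40Δ. With both treatments, everything fits on one plate per time point. Vary positions between runs.
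- Mark vacuoles with Vph1-mCherry, ideally added now while you're rebuilding. CMAC staining is an alternative, and is safer than FM4-64 in endocytosis mutants.
- Coat wells with 0.25 mg/ml concanavalin A for 20 minutes and rinse. Add 100 µl of cells at an OD600 of about 0.1, let them settle for 15 minutes, and wash gently with their treatment medium.
- Image at 60x or 63x, confocal if possible, with autofocus and about five slices 0.7 µm apart. Keep exposures fixed and collect at least 200 cells per well.

Score the vacuolar fraction of GFP per cell, using cultures as replicates, and exclude dead cells with a viability dye. Inspect fragmented vacuoles by eye, since they can fool segmentation. GFP dims in acidic vacuoles, so freeze pellets for a confirmatory cleavage blot.

For mutants that die extensively, use an auxin-inducible degron or an inhibitor instead, starting 90 minutes before rapamycin. This can still kill overnight, and ER delivery is slow, so score Atg11 puncta colocalizing with Atg40 at 0 and 3 hours. That reports only an early step, so keep 18 hours for viable strains.

If you need single-cell kinetics, follow a few strains in sealed wells every 30 to 60 minutes at low illumination. Please send us the plate make and bottom thickness when you book, and freeze two verified clones per mutant so you can check that they agree.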